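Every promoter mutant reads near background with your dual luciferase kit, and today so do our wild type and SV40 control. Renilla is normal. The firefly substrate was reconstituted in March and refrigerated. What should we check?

Check the firefly substrate first, as it has most likely gone off. Reconstituted luciferin reagent loses activity in the fridge, and a dead SV40 control with normal Renilla suggests that transfection and lysis worked but firefly detection didn't.

Reconstitute a fresh vial and compare old and new reagent on the same SV40 lysate, typically 20 µl lysate with 100 µl reagent at room temperature. Include untransfected lysate and, if available, a previously positive lysate or recombinant firefly luciferase. Use unread lysate, because the Renilla reagent quenches firefly. If the signal returns, discard the old batch and store the new one in single-use aliquots, protected from light, at −80°C.

If you use injectors, do that comparison by hand. Signal from manual addition alone points to a blocked or unprimed line, or carryover of quenching reagent, so clean and reprime it. If everything stays dark, check the first read's timing, gain and filter. If only the known positive lights up, check the firefly plasmids' concentration and integrity, then repeat the transfection with a trusted SV40 prep.

Don't interpret the mutants until wild type and SV40 recover, including earlier runs made with this substrate. Freeze any remaining lysates at −80°C now, since rereading them may save you the whole experiment.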